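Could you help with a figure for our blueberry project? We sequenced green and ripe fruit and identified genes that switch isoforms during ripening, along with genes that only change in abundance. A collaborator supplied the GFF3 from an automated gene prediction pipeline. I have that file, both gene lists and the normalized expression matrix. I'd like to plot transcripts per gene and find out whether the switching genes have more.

Check whether the GFF3 has a maximum number of transcripts per gene, and if it does, handle genes at that maximum separately. Automated pipelines may retain only so many models. Atlantic salmon shows an apparent limit of ten in Ensembl 112, but your file needs its own inspection.

1. Count unique transcript IDs for every gene before any filtering, and list how many genes have each count.

2. Examine the upper end. A sudden stop at a low or round value is suspicious, particularly with a pile-up. Ask your collaborator about the settings, and see whether long reads or another annotation, if available, give those genes more isoforms. If the counts fade into a few scattered high values, no exclusion is needed.

3. If there is a limit, finish the plot's axis there and add "or more" to the last label.

4. State what proportion of each list reaches it. A list's mean falls short by that proportion multiplied by the average number of models those genes lost. The file cannot supply the second number. Richer lists tend to lose more, which could mask the contrast you want to see.

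5. Set those genes aside in both lists and the background before taking means. This restricts your claim to genes under the limit. It also lowers the means, and there is no demonstration that it lessens bias. Leave the ripening expression analyses intact.

6. Draw the background from genes eligible for the switching test. Switching requires two isoforms, so some excess over the abundance list is expected automatically.

7. Run a permutation Wilcoxon test within expression strata, first without the genes at the limit and then with them sharing the highest rank. Report any change in conclusion as dependence on uncertain counts.

In the caption, write "annotated transcripts", since the file does not establish how many the fruit makes.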